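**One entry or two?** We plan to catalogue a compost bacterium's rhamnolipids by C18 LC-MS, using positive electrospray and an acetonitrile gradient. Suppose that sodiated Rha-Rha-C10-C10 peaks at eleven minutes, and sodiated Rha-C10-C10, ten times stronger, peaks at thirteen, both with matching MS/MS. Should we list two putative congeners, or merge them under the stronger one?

**Best answer:** Related masses measured after an energetic step do raise a question, because such a step can turn one molecule into another. Electrospray can strip rhamnose, and can apparently add it, so a weak di-rhamnolipid ion exactly coeluting with its mono-rhamnolipid is suspect, and needn't be the parent.

But the source comes after the column. Whatever it makes must appear at the retention time of the compound it was made from. Your heavier ion arrives two minutes before the mono-rhamnolipid, so the two were already distinct on the column. They also elute in the normal C18 order.

List both as putative congeners, and assign their chains from MS/MS as usual.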